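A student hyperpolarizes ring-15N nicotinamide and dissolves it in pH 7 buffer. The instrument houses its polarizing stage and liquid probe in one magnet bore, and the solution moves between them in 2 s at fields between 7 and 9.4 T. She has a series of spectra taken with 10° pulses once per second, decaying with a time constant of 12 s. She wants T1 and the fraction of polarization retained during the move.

Polarization decays at a rate set by the local field B, so the fraction retained is exp(−∫dt/T1(B)).

For neutral ring-15N nicotinamide, any low-field stretch dominates this integral, because T1 there is only a few seconds. Such routes call for ordinary water at pH 12–13, which preserves the signal without protective additives or a transfer magnet. The lifetime goes on rising many units past the pKa, whereas D2O offers no rescue at neutrality and can lower T1 and polarization in base.

This sample never drops below 7 T, so neutral buffer and the usual calculation are appropriate. Each pulse leaves a fraction cos α of the longitudinal magnetization. After n intervals of length TR, the signal is proportional to (cos α)^n × exp(−nTR/T1). Taking logarithms gives 1/T1 = 1/T1obs + ln(cos α)/TR.

Here, 1/T1 = 0.0833 − 0.0153 per second, so T1 is about 15 s. The move retains approximately exp(−2/15), or nearly 90%.

The field dependence is only roughly known and reports differ, so she should check this estimate by adding a short delay before the solution enters the probe.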